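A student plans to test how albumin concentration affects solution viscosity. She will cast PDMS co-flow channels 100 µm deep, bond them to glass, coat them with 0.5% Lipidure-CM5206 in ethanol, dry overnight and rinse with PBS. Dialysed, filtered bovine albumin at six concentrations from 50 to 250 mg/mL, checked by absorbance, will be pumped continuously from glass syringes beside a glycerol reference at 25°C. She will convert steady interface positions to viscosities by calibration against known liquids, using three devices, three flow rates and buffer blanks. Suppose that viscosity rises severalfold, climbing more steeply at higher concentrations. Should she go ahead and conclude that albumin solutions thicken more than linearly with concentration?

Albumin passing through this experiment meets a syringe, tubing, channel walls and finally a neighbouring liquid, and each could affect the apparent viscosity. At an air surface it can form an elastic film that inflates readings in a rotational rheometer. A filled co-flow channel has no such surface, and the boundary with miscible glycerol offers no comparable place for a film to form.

At the walls, the question is whether her result depends on the coating working. A film dried onto PDMS from ethanol may not stay anchored, so I will suppose that it blocks nothing. An albumin monolayer holds a few milligrams per square metre, which in a channel 100 µm deep amounts to about 0.1 mg/mL from a single filling. That would be serious for a protein supplied at micrograms per millilitre. Her weakest solution contains about five hundred times what the walls could take, and it is continually replaced. The layer would be around ten nanometres thick, enough to narrow a submicron channel but only a ten-thousandth of her channel's depth.

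Once the streams meet, diffusion softens the boundary, but a serious bias would depend on residence time and appear across the three flow rates. Calibration with known liquids handles the geometry, while filtration and absorbance checks address aggregates and concentration errors. None of these effects is a likely source of a severalfold, steepening rise, whereas molecules increasingly obstructing one another explain it readily.

She should proceed with the devices as described. If the curve looks as supposed, she can conclude that viscosity rises more than linearly with albumin concentration under the conditions tested.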